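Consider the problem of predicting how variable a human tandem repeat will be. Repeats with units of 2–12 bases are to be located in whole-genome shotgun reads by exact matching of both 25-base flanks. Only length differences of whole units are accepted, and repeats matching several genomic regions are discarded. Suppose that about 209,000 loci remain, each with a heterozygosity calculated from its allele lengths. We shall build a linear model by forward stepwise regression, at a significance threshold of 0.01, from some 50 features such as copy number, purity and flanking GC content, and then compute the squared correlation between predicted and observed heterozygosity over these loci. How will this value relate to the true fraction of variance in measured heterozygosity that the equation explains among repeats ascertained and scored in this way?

Each heterozygosity passes through several filters before reaching the regression. Exact flank matching loses reads with nearby variants or errors, read length excludes long alleles, and the whole-unit and uniqueness rules remove further alleles and loci. Limited coverage then makes the calculated heterozygosity noisy. These effects could matter considerably for a claim about the underlying variability of all human repeats. Here, however, the target is measured heterozygosity among repeats ascertained and scored in the same way, so the filters and noise enter both the computed and the true value.

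The next step uses the same loci to choose features, fit coefficients and assess the fit, which allows some noise to be counted as explained variance. Its size depends on the number of candidate predictors relative to the number of observations. Even fitting all 50 features to pure noise would give an expected squared correlation of only about 50/209,000, or 0.00024. The gap between training performance and performance on fresh loci is roughly twice that, multiplied by the unexplained fraction, so about 0.0005 or less. Stepwise selection cannot fit the training data better than the full model does, and a threshold of 0.01 would admit only about half a spurious feature on average even if all 50 were useless.

Neighbouring loci may share genealogy or reads, reducing the effective sample size. Yet inflation of even one percentage point would require that size to fall to roughly 10,000, a twentyfold reduction that is implausible for unique loci spread across the genome.

The computed squared correlation will therefore be essentially equal to the true fraction of variance that the equation explains in such repeats. Its expected upward bias is roughly a few ten-thousandths, smaller than ordinary sampling uncertainty of roughly a few thousandths, and a held-out set should give practically the same value.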